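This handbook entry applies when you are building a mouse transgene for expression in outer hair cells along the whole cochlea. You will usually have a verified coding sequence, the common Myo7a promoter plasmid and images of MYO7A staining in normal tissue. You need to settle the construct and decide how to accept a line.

A quick look at bright inner hair cells would pass a line whose basal outer hair cells express almost nothing.

1. Write down the required cell types, turns and age, because expression can differ with each.
2. Replace the standard Myo7a promoter. It follows the canonical isoform, giving weak apical and essentially no basal outer hair cell expression. Antibodies conceal this by also detecting MYO7A that apparently starts elsewhere.
3. Assemble CAG, a floxed stop, your coding sequence and polyA, and cross to Atoh1-Cre or Gfi1-Cre. This makes expression independent of Myo7a start sites. Myo15-Cre and prestin drivers begin postnatally and may be too late for neonates.
4. Do not rely on insulators, generic introns or more founders to save the old construct, because the gradient belongs to the native isoform and persists with age.
5. Validate at the experimental age, since these replacements reflect general practice. Using fixed imaging settings, score inner and outer cells separately in all three turns. Record positive fractions and divide transgene intensity by MYO6, which is stable along the cochlea.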